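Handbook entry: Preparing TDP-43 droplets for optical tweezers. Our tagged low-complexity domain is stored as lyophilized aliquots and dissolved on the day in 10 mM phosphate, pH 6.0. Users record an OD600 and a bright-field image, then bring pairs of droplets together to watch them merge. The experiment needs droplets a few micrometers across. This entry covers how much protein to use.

1. Start near 40 μM. The fusion window is narrow, and extra protein can give smaller droplets that only stick.
2. Dilute clear or stalled concentrated samples twofold with the same buffer, then watch for several minutes. Droplets may grow and cloudiness increase, so low OD600 does not establish that you are near saturation.
3. Choose by size and merging at equal age and final pH, because droplets age and powder carries acid.
4. Recheck each preparation in twofold steps, since the starting value rests on sparse evidence.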